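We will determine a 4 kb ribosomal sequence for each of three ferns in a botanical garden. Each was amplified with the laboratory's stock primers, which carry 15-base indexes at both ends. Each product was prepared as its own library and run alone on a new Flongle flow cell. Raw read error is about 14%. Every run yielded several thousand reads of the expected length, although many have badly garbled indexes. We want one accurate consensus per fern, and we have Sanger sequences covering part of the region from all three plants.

We will use all reads that pass the ordinary filters, whatever the state of their indexes. Index tolerance matters when specimens share a pool and noisy tags decide which specimen receives each read. Loose matching can then mix taxa and damage the consensus. Here each fern had its own library and a new flow cell, so the run already identifies the plant. There is no second specimen to which a read could be assigned, and rejecting garbled tags would only cost depth.

The analysis will proceed as follows.

1. We will keep the three runs separate and label their reads by flow cell, without demultiplexing.
2. We will trim adapters, indexes and primers, and filter by quality and length to remove fragments and joined molecules.
3. We will count the remaining reads. We require at least 30 per fern and prefer 100 or more, which these yields should comfortably provide.
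4. We will cluster the reads and search representatives against a local reference library. Universal primers can amplify fungi or mites on a frond, so clusters from such organisms will be set aside.
5. We will build a draft from each fern's reads and polish it.
6. We will align each consensus to its Sanger sequence and report disagreement with and without indels. We expect around 0.1–0.2% error, often near indels. This comparison tests only the stretch that the Sanger data cover.
7. We will draw repeated random subsamples of 30, 100, 300 and 1,000 reads, build a consensus from each, and compare it with the same reference. Further sequencing will be needed only if error is still declining at the depth available.

We will report one sequence per fern, together with its filtered read count, its agreement with the Sanger data and any positions that remain uncertain.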